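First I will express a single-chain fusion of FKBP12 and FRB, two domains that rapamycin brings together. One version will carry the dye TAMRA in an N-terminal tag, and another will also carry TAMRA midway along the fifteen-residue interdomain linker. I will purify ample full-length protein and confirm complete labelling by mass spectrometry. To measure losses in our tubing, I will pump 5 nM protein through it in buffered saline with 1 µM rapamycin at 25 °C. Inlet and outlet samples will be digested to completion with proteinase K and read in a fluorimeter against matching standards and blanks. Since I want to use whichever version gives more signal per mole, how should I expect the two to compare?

Two dyes per molecule should give twice the signal of one, provided that they emit independently. In the intact fusion this is uncertain. Rapamycin at 1 µM is in two-hundredfold excess and will clamp the domains together, which could bring the terminal and linker dyes close enough to stack. Stacked TAMRA pairs are strongly quenched, so the doubly labelled protein could be dim while it is in the tubing.

The reading, however, is taken after complete proteinase K digestion. This destroys both domains and cuts the chain between the labelling sites, leaving each dye on a separate small fragment. The total dye concentration is then at most 10 nM, whereas free rhodamines need concentrations in the high micromolar range or above to pair appreciably. Any stacking will therefore be lost, and the fragments will be hundreds of nanometres apart on average, far beyond the reach of energy transfer.

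Local surroundings could still alter brightness, since a nearby tryptophan can quench TAMRA. Digestion removes contacts created by folding and leaves only a few attached residues, so any remaining difference between the sites should be modest. Reabsorption of light is negligible too. With an extinction coefficient near 90,000 per molar per centimetre, 10 nM dye has an absorbance of about 0.001 across a one-centimetre cell. The response will be linear, and these concentrations are comfortably within the range of an ordinary fluorimeter.

The extra dye might make the protein slightly stickier and change how much reaches the outlet. That would affect the amount recovered, which is what the experiment measures, without changing the signal per mole recovered. Confirmed labelling of full-length protein also excludes missing dye as a cause of any shortfall, and matching standards account for the digestion mixture.

Expect the doubly labelled version to give close to twice the signal per mole in both inlet and outlet digests. That forecast can be held with high confidence, so use that version and proceed as planned.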